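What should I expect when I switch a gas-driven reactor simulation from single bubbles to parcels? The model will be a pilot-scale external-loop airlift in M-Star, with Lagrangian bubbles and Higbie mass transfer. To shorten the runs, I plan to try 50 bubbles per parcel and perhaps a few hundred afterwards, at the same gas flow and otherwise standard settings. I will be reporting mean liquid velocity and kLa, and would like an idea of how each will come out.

The usual approach is to enlarge the parcels until kLa begins to shift, but kLa is a poor guide to what happens to the flow. At 50 bubbles per parcel, expect it to be roughly 5% higher while mean liquid velocity drops by half. With a few hundred, velocity will fall further and kLa will climb.

Keeping the gas flow constant does not keep the driving force constant. Each parcel pushes with one bubble's force times N^n, N being its bubble count and n the third-law coupling exponent. The standard n of 0.5 passes on only about a seventh of the total force at N = 50. Meanwhile, your Higbie kL stays much the same and the bubble surface area increases, probably through longer retention in the sluggish flow.

I suggest this plan.

1. Establish a baseline with N = 1, on a scaled-down case if necessary, and average velocity and kLa after start-up.

2. Run the same case with N = 50 and confirm which exponent it uses.

3. Change just the exponent, to 1. If the averaged velocity clearly increases, coupling was the constraint. You should find it almost identical to the baseline.

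4. Assess kLa on its own. It should now be a few percent below the baseline.

5. Try bigger parcels only if you need the savings. Velocity holds up through N = 300, but by then kLa is more than 10% low.

6. Set both outputs against whatever experimental data you have. The baseline is not automatically the truest model, because lower coupling may capture part of the behaviour of real bubble swarms.

These magnitudes belong to the pilot airlift, so check afresh for a plant vessel, a plain bubble column or another solver. For your present runs, choose N = 50 with n = 1 and report the two checks separately.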